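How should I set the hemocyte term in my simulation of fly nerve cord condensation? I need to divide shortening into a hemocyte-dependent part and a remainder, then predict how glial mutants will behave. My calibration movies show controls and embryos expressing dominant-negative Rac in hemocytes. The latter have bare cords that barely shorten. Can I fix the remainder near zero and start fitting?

Your calibration embryos still contain hemocytes, stuck in the head and releasing collagen IV there. That condition brings gut herniation, distorted cords and a stronger block than having no hemocytes at all. A remainder near zero would build this damage into every glial prediction.

Recalibrate with embryos that never make the cells, using a suitable serpent allele and sibling controls. Stain at stages 13–14 and again later to confirm that the head is empty too. Film a cord marker from stage 15 for about twelve hours, and tally and analyze separately any embryos with herniated guts or kinked or severed cords.

For each genotype, take S = (starting length − ending length)/starting length at matched ages. Your remainder is S(mutant)/S(control), and the hemocyte term is one minus that. Don't label it a collagen term, since corpse clearance disappears as well.

The evidence is too thin to provide a factor for rescaling your old movies. Fit both datasets separately to see how far the predictions move.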